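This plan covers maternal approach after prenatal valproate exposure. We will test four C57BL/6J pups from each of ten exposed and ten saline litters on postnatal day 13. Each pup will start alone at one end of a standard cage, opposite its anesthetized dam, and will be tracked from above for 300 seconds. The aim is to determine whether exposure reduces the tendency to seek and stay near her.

Approach latency reflects attraction only when pups are willing to move. On entirely clean bedding, most may freeze despite the dam's presence, so latencies cluster at the cutoff and altered fear can resemble altered attachment. Statistical adjustment cannot recover the missing approaches.

Every trial will therefore use an even, newly laid mixture of 30 cc of the litter's own soiled bedding and 100 cc of clean corncob. Sampling location and days since cage change will be matched. Because this ratio has not been optimized, a pilot must first confirm that most untreated pups from several litters arrive. Freezing will prompt a review of the bedding before any change in duration, after which settings will be locked.

Latency to enter a zone along the dam's belly or back will be analyzed by Cox regression with a litter random effect, censoring non-arrivals at 300 seconds. We will also report the proportion entering, summed zone time and mean distance to the nearer zone, accounting for litter. Immobility will be analyzed separately and considered before any delay is attributed to attachment.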